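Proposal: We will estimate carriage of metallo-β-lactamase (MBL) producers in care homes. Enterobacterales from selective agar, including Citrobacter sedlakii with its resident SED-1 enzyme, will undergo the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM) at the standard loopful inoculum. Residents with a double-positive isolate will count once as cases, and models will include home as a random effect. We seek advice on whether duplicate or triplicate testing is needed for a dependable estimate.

Review: Most reviewers would raise clustering within homes, which your model already allows for.

My concern is that the case definition attributes to one enzyme class whatever happens in a tube crowded with live bacteria. High cell numbers magnify minor activities, and a compound that impairs the cells can be credited with specific inhibition. Such errors are systematic, so every replicate may agree and still mislead.

At about 500 times the density used for broth MICs, C. sedlakii with only the serine enzyme SED-1 can exhaust a meropenem disk. It can also be eCIM positive, possibly because EDTA and meropenem together suppress susceptible cells. Its carriers would inflate your prevalence. The evidence is too sparse to say by how much.

I would spend the replication budget on confirmation. Measure carbapenem and ceftazidime-avibactam MICs and run carbapenemase PCR on all double positives, counting those with concordant resistance and genotype as cases. Put the remainder in an unresolved category. Treating them as negative could bias the estimate downward, because true MBL producers can combine low carbapenem MICs, negative PCR and ceftazidime-avibactam susceptibility. For these isolates, repeat the mCIM with imipenem and imipenem-relebactam disks against serine and MBL controls, taking recovery with relebactam as support for a serine enzyme. There are no validated cutoffs, so budget for sequencing doubtful isolates. Complete this work before reclassifying any resident or advising a home to relax precautions.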